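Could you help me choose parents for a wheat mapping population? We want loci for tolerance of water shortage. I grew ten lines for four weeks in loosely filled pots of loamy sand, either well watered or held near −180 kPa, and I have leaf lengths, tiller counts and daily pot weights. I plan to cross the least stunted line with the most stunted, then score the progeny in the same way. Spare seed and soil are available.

Hold the cross until you know what separates those lines, or you may spend years mapping sensitivity to hard soil. Even loose loamy sand can harden from about 0.3 to 1 MPa on drying to −200 kPa, and 0.75 MPa stunts wheat that has ample water.

First, repack spare soil to your original density and measure its resistance at several water contents with a 2 mm, 30° cone penetrometer. Your pot weights will then show the resistance each line met.

If the soil hardened, grow the candidates in sand columns standing in nutrient solution, with the water table 30 cm below the surface. Put about 17 kg on a 14 cm surface disc to give roughly 0.75 MPa, and use foam dummies for controls.

Compare stressed-to-control leaf length ratios and rankings between pots and columns. If they match, your cross would probably map responses to root impedance. Lines that differ under drying but respond alike to loading are more promising parents. The evidence for this comparison is indirect and does not extend to tillering or yield.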